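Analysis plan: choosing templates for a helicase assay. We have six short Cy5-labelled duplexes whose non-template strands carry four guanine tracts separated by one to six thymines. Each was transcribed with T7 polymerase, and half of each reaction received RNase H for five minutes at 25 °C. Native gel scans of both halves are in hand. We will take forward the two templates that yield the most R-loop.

Templates will be ranked from undigested lanes as 100 × (faster + slower R-loop bands) / total lane DNA. Ranking by digested signal could discard our best substrates, because R-loops containing stable, short-loop G-quadruplexes can partly resist RNase H.

Before counting, we will confirm that both bands vanish when ITP plus GMP replaces GTP, that only the slower vanishes with 7-deaza-GTP plus GMP, and that both run above an untranscribed quadruplex-only marker. Since resistance varies between laboratories, we will check ours with digestion time courses at 25 and 37 °C.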